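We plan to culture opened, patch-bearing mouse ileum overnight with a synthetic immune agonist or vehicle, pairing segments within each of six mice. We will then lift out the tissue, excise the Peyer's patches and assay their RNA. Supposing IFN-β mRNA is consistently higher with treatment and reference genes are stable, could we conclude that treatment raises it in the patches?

Best answer: Most people would ask about variation between mice, but your pairing handles that.

I did pause over collecting only part of each culture. Doing so misleads when the claim covers material that was left behind. Ileum loses villi into the medium overnight, and they can hold a response absent from the remaining tissue, so a flat result wouldn't show that the whole ileum was unresponsive.

Your villi will presumably detach too. However, you are supposing a positive result and confining the claim to patches, which you measure directly. Nothing in the discarded villi could undo that increase.

So yes. Harvest as planned, and report the paired fold change as induction in Peyer's patches.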